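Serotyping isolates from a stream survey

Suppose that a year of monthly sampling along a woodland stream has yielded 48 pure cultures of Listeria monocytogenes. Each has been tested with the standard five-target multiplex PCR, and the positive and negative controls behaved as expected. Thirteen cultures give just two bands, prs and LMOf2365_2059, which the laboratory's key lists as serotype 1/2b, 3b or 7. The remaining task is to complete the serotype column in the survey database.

Enter these thirteen as "PCR profile IIb, serotype unconfirmed." The same bands arise in 4b strains of sequence type 782, which lack LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water. Repeating the PCR cannot expose them, because the bands correctly reflect gene content. Before entering a serotype, sequence each genome and cluster it with references of known serotype by core-genome multilocus sequence typing. Alternatively, test live cultures with full antiserum panels. O antigens separate 4b from 1/2b, and H antigens separate 1/2a from 1/2b.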